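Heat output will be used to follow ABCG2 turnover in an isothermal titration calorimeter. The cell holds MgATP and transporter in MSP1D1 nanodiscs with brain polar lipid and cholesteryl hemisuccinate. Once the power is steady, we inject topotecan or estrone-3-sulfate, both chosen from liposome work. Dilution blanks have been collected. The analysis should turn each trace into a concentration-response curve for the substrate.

Allow the fitted rate change to take either sign, expecting less heat production with topotecan and more with estrone-3-sulfate. A stimulation-only model borrowed from liposomes, where both accelerate hydrolysis, would reject a real topotecan response.

After blank correction, fit v = v_empty + f × (v_loaded − v_empty), with occupancy f = [S] / (K + [S]). In nanodiscs, empty ABCG2 runs fast, though below its maximum. Topotecan slows it despite being a transported substrate, probably by delaying closure. Evidence is limited, so confirm both directions in another reconstitution and compare with liposomes.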